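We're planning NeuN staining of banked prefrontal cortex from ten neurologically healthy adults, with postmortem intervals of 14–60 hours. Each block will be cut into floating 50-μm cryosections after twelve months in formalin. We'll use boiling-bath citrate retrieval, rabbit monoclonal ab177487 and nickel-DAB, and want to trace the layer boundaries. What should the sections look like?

People usually worry first about postmortem delay, but yours lies within the roughly 10–100 hours over which it has no evident effect on this stain.

You are also probing a single site in crosslinked material, and a site that becomes unreachable makes its protein seem absent. That may explain why your antibody can leave cortex almost blank after five or more years in formalin. Such storage can also reduce Iba1 and Nissl staining and boost GFAP. Labs differ on this, so with blocks that old you would check for yourself, starting with ab104224 at 1:5,000, which can work at twenty years.

That failure takes years of fixation, however, and all your blocks will have had just one, when ab177487 stains strongly. Expect dark neuronal nuclei, with some cytoplasmic staining, throughout the grey matter. Keep your antibody, run the protocol as written and trace the layers from those sections.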